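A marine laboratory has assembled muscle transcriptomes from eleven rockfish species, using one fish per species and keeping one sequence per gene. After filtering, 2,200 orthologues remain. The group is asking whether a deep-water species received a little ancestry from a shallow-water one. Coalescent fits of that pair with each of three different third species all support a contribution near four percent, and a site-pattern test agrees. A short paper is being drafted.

**1. Does this agreement establish introgression?**

It does not. The triplets can share the same omissions, and simulating under a triplet model cannot reveal them. With one sequence per species, whether from RNA or DNA, a decisive result of a few percent can appear or vanish when species or other gene-flow events are added.

**2. What should the laboratory run?**

It should begin with all eleven species in bpp, fixing the tree and dividing the genes into random halves. Next it should locate major gene flow elsewhere, including between ancestral or sister lineages, and build sets of about five species that include the participants. Both these and the full set need fitting with and without those events. Each direction is scored by B ≈ Prior(φ<ε)/Posterior(φ<ε), with a uniform prior on the introgression probability φ and ε = 0.01, then 0.001. Support requires B > 100, and rejection requires B ≤ 0.01.

**3. If the full analysis rejects the event, what should the paper say?**

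It should call the event unresolved and tabulate φ, its interval and B for every run. Evidence about such conflicts is too limited to declare the largest analysis correct. Only support that survives across species sets and models justifies the claim.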